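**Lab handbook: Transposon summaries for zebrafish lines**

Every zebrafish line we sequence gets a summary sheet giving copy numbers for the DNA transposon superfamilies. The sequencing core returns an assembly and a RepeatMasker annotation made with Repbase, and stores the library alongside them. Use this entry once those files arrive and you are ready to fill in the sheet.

A quick tally could credit the line with thousands of Mutator copies when none can be defended. Hits take their names from the library, and its zebrafish Mutator entries have lacked a recognisable Mutator transposase. Releases change, so examine ours.

1. Translate each contributing consensus in six frames, because one classification decides where all its copies go.
2. Compare it with trusted Mutator, hAT, P and other transposases. Omit the entries being examined, or they will confirm themselves.
3. Profile-align it to the claimed superfamily's DDE domain, requiring the catalytic triad and flanking blocks to match. This matters most, since inverted repeats or zinc fingers cannot establish membership. Use a maximum-likelihood tree for alignable borderline cases.
4. Hold back families without the domain, unless their ends and target site duplications link them to a verified family, as nonautonomous relatives may.
5. Search the assembly with tBLASTn and test new candidates likewise, because libraries miss families.
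6. Total only verified families. Where there are none, put "none confirmed" and footnote the raw figure, because decay can hide real members.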